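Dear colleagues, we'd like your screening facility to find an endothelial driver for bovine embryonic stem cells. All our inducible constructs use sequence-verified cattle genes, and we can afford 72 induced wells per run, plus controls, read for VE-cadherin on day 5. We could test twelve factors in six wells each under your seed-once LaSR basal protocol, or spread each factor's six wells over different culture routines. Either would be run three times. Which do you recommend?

A species mismatch between factor and cell is the concern we hear most, and your cattle sequences remove it.

The choice turns instead on whether one environment can represent all the others. If entrants thrive under different conditions, measuring them very precisely in one mostly establishes which is at home there.

Our standard protocol never passages the cells and offers one base medium, so it could send you away without your best driver. In human cells it can leave SOX17 at a few percent positive, roughly a tenth of what sparse replating allows, and ETV2 at about a third of its conversion in plain DMEM/F12. The explanation is open, and for cattle this is a suspicion that your second design would test.

Take that design, and make passaging and base medium the things you vary. Assign each factor two wells apiece of LaSR basal, mTeSR and plain DMEM/F12, with identical maintenance beforehand and matched added growth factors. We'll leave one of each pair in place and dissociate the other with Accutase on day 2. Borrowing the human settings, we'll replate at about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and doxycycline throughout. Let the three runs supply replication, and eliminate no factor until all six conditions have been read.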